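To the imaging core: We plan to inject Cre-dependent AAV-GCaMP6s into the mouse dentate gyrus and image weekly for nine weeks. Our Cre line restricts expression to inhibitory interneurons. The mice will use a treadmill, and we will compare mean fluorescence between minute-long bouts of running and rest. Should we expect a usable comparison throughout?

Yes, the usual worry that GCaMP6s is too slow falls away when you average over a minute.

Your plan does leave a calcium-binding probe inside a working circuit for weeks, and probes can alter the activity they report. In the dentate, strong viral expression of slow indicators can cause generalized seizures, usually around weeks 6–8, which would spoil your later sessions. That effect depends on expression in granule cells, which gate excitation entering the hippocampus and become more excitable with the indicator. Expression in interneurons has not been found to produce it.

If you were targeting granule cells, we would put seizure risk ahead of sensitivity and recommend GCaMP6f. Your Cre line leaves them unlabelled, so keep GCaMP6s at your usual dose. Correct for motion, average within each behavioural state, and compare running with rest within each mouse across all nine weeks.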